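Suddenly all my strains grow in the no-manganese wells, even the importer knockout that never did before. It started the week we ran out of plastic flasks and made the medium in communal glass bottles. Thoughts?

The glass bottles are very likely supplying manganese. Communal glassware carries residues from rich media and washing, and autoclaving helps release them. MRS, for example, contains a few hundred micromolar manganese, so even slight carryover could let your knockout grow through lower affinity uptake routes.

The other candidates are a water source or reagent that changed that same week, followed by manganese carried over with the inoculum. Microbial contamination is worth a quick check, but a suppressor mutation wouldn't explain every strain changing together.

One plate should sort this out:

1. Make a small batch of dropout medium in new plastic, using the same water and stocks. Sterile 50 mL polypropylene tubes will do until the flasks arrive.
2. Keep half in plastic and put half through your current glass bottle routine. Include any remaining medium from before the problem.
3. Streak wild type and knockout from frozen stocks, preculture as usual, wash twice in plastic-made dropout medium, and inoculate at an OD of about 0.01.
4. Test each medium in triplicate with and without your usual manganese addition, and include uninoculated wells.

If the knockout grows without manganese only in the glass-exposed medium, you have your answer. If it grows in both new preparations, replace the water and stocks, starting with anything that has touched glass, and add a passage in low manganese to reduce carryover. Cloudy uninoculated wells mean microbial contamination and call for fresh sterile components. Should the source remain elusive, send the water, stocks and finished medium for ICP-MS.

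For future batches, stay with plastic and filter sterilise, discarding the first few millilitres. If you must use glass, reserve your own bottles, soak them overnight in 10% nitric acid, rinse thoroughly with ultrapure water, and keep them out of the communal wash. Repeat the dropout experiments run since the switch, and check each new batch with the knockout before committing to a large experiment.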